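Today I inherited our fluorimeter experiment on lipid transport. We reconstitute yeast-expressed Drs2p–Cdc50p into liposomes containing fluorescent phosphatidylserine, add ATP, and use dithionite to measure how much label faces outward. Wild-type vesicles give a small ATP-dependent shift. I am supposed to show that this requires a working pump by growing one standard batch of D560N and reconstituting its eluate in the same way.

Those vesicles could end up almost empty. Losing the phosphorylated aspartate greatly reduces expression of Drs2p and Cdc50p alike, so I would be changing protein content along with catalysis. I will use E342Q, which stalls at dephosphorylation but purifies with its partner at wild-type levels. I have no firm figure for D560N's deficit, so I will first blot both subunits in trial eluates from equal culture volumes, alongside wild-type dilutions. My standard culture volume divided by the mutant's relative yield tells me how much to grow for equally loaded vesicles.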